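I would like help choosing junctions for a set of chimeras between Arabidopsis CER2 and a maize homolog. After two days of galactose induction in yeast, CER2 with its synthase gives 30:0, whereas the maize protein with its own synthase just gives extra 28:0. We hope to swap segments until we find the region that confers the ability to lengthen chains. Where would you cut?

Hold off on the chimeras, because both parents may already extend chains. Galactose induction can reveal extension by Arabidopsis pairs while concealing it in maize pairs, so your swaps might only map sensitivity to culture conditions.

First test both parents with each synthase using high-copy GPD constructs in a wild-type diploid, grown for 72 hours at 30°C on selective glucose. Run empty vectors, single genes and a dilute 30:0 standard alongside. If the maize pair makes 30:0 and its controls do not, rethink the premise. Choose junctions only if the difference survives both regimes and a second diploid.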